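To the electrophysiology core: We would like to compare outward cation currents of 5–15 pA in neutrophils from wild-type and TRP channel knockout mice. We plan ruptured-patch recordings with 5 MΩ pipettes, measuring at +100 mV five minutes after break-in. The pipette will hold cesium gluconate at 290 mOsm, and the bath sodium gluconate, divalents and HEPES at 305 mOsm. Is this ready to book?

Thank you for the details. Your comparison relies on two measures that weaken an unwanted activity, with no test that they abolish it. A modest remnant can make an outcome seem independent of something it really needs. For example, a mouse Sema6a gene trap spares retinal cells that a full deletion affects, probably because the interrupted gene still works a little.

For you, the weakening measures are the osmotic offset and chloride replacement. Anion current surviving both would inflate readings in each genotype. You would underestimate the fraction lost in the knockout, and might propose a second cation channel to explain the rest.

In neutrophils, dialysis activates the volume-regulated anion current even at your 15 mOsm offset, and gluconate is roughly one-sixth as permeant as chloride. Please add 100 µM NPPB to the bath throughout, after testing it on the wild-type cation current, or switch to amphotericin perforated patch. Book a pilot session first. At five minutes we will exchange gluconate for chloride, with free divalents matched and junction potentials corrected. If outward current does not increase, we can schedule the full comparison.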